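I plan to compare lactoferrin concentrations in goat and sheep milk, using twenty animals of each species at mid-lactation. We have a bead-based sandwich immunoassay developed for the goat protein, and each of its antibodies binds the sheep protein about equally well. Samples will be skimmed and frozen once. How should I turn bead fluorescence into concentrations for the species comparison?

**Best answer:** You're asking one selective detector to measure two relatives. Recognition depends on small local features, so a relative can be plentiful and still register poorly. In a cattle mycoplasma, for example, primers made for the reference version of a gene skip a divergent copy, and its mutations go unreported.

If sheep lactoferrin responds weakly on your beads, you'd wrongly conclude that sheep make less. That's only a suspicion for this assay, and the bias could go either way. But plate sandwiches can misread a variant about fourfold even when each antibody alone binds it normally, possibly because being captured changes the site that the second antibody needs.

Calibrate each species against itself. Purify some lactoferrin from each milk, determine its concentration by A280, and run both series together in the same milk matrix, allowing for any lactoferrin already there. Read the sheep series from the goat curve and divide apparent by known concentration. Share a standard only if that ratio stays within your tolerance of one. Parallel curves aren't enough, since a constant bias leaves them parallel.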